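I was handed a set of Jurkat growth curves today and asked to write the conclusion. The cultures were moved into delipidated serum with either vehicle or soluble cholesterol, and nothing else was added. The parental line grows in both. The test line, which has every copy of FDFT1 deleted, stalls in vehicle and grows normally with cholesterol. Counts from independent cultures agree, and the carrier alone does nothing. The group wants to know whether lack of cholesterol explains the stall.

My first question is whether the supplement could have removed the block. That is a real concern when synthesis is repressed with 25-hydroxycholesterol, because soluble cholesterol can restore SREBP-2 target expression. Recovery might then reflect resumed synthesis or neutralised oxysterol, and I would need transcripts from the rescued cells before interpreting it.

Here the block is a deletion of squalene synthase. There is no added oxysterol to counteract, and no change in SREBP-2 activity can bring back a missing gene. The rescued cells remain unable to make their own sterols, so a transcript panel would not help me decide whether the block survived.

I can read this as an ordinary end-product rescue. I will calculate growth rates over the exponential part of each curve, compare cholesterol with vehicle within each experiment, and plot the parental and carrier controls alongside. My conclusion will say that the deletion makes these cells depend on external cholesterol, and that its supply limited their growth in delipidated serum.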